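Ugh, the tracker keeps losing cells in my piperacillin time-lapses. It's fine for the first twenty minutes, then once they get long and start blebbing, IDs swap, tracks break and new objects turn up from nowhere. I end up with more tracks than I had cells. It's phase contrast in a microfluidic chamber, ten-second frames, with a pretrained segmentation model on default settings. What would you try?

My best bet is that segmentation is failing and the tracker is inheriting its mistakes. Models trained on normal rods tend to chop filaments into pieces and call blebs new cells. Step through the masks around three or four track breaks. If outlines split, merge or flicker, fix those first. If they look right, it's the linking. Some new objects may also be real, since flow can detach blebs. Look for a gap opening or a bleb moving independently of its cell.

For bad masks, try Omnipose with its bacterial phase contrast model, which handles long cells well. If you're using Cellpose, check the diameter setting, since rescaling for short rods can fragment filaments. If errors persist, correct 20 to 30 frames from several movies, mostly late ones, and fine-tune on those. Label each attached bleb as part of its parent, give detached ones their own labels, leave lysed ghosts as background, and keep one movie aside for testing. Filtering out objects below about a third of a starting cell's area will remove much of the debris, but check that it spares detached blebs.

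For bad links, match by mask overlap instead of centroid distance. Cells barely move in ten seconds, but a filament's centroid jumps whenever its mask changes. Register the frames first, allow gaps of about three frames, and loosen any size limits. Piperacillin blocks septation, so turn off division detection once the last already constricting cells have split, and forbid new tracks after that unless a cell flows in or a bleb detaches. TrackMate can import your label images and lets you repair links by hand.

If both steps fail at the same moment, look at the raw images for focus drift or filaments crossing and lifting out of plane. That calls for sparser loading, autofocus or a shallower chamber. Tune everything on one short, troublesome clip, using the track count as your check: it should equal starting cells plus real divisions, arrivals and detached blebs, allowing for how your software numbers daughters.

If you only need bleb and lysis times, scoring 50 to 100 cells by hand may be quicker. Pick them in the first frame, because keeping only clean tracks favours cells that never blebbed. Either way, score detachment as its own outcome, since loose blebs can stop growing and persist, inflating the time to lysis.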